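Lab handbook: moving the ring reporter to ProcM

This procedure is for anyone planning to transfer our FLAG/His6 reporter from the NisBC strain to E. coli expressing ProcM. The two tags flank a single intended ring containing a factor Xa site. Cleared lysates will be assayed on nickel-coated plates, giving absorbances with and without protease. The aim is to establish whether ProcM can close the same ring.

A signal survives factor Xa when a thioether bridges the cut and keeps the tags connected. The tags are thus part of the peptide that the synthetase must accept.

1. Replace FLAG with HA when you install the ProcA leader, and retain His6. Changing only the leader and enzyme gives no resistant product, although the FLAG reporter works with NisBC. HA restores detectable resistance.
2. Grow cultures with and without ProcM, and include a variant with the ring cysteine changed to alanine. These controls show the signal left when no ring can form.
3. Divide each sample between factor Xa and buffer alone, so that each has its own reference.
4. Capture on nickel and detect with anti-HA. Check for a strong undigested signal, because a weak denominator makes the ratio unreliable.
5. Calculate percent resistance as 100 × digested signal ÷ mock-digested signal.
6. Record the ring as formed if resistance exceeds both controls. Accept a partial value, since HA does not guarantee complete cyclization.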